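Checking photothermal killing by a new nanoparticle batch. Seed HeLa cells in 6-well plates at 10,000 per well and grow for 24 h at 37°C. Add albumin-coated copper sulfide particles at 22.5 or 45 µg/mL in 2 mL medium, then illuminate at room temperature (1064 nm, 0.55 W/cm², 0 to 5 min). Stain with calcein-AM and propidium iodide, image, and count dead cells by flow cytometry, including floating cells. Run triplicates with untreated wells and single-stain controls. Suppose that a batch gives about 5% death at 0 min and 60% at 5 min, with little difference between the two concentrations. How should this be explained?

Propidium iodide reports leaky membranes whatever the cause, so it is worth asking what you would see if the particles did nothing. Killing that depends on illumination but hardly on concentration does make the laser itself a suspect. However, 2 mL in this well is only about 2 mm deep, and water at 1064 nm absorbs roughly 3% over that path. Five minutes delivers 165 J/cm², giving a rise of roughly 5°C even with no heat loss. From room temperature, you would need about 25°C or more to kill within minutes. Cells absorb very little at this wavelength, so direct damage at 0.55 W/cm² is also unlikely. By contrast, particles absorbing a plausible 15 to 30% of the light could supply the necessary heat.

Copper can quench calcein, but that would not make cells positive for propidium iodide, and the 5% death at zero minutes argues against appreciable dark toxicity or a staining artefact over this interval.

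The flat concentration response needs another explanation, because doubling the particles should substantially increase absorption in so thin a layer. The likeliest is that both doses kill nearly everything within the heated area, while flow cytometry counts the whole well. Covering all 9.6 cm² at this irradiance takes over 5 W, so your beam may well be smaller than the well or weaker at its edges. That could easily cap death at 60%.

I would read this as particle-dependent light killing, most likely photothermal, with the lower dose already sufficient where the beam is strong. Check your images for a dead centre and living rim, and compare concentrations at the shorter exposures or at lower doses. An illuminated particle-free well with a temperature reading would confirm the attribution, and I expect its death rate to stay near baseline.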